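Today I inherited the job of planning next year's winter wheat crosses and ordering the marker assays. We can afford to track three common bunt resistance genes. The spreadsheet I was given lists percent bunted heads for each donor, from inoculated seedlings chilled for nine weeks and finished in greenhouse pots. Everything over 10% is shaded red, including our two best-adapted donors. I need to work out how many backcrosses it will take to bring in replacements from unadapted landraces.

Before counting backcrosses, I need to know whether we need replacements. Prolonged chilling and greenhouse growth can push field-effective genes past 10%, so those red cells are unconfirmed. Evidence on which genes shift is sparse. I will keep both donors in the crossing block and sow all donors outdoors for two autumns, in replicated plots with the same spores and checks. Only repeated field incidence above 10% will remove a gene, and passes need a susceptible check around 50% or higher. Genes failing only indoors get flagged and stacked with other effective ones.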